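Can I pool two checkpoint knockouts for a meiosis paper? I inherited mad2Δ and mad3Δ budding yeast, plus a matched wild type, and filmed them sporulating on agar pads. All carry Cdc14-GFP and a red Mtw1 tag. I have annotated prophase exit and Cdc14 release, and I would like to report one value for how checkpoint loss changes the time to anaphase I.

Accepted answer: Keep them apart, because your endpoint means different things in the two mutants. In mad3Δ, release comes after kinetochores split at metaphase I and is a reasonable sign of anaphase. In mad2Δ, and also mad1Δ, it often comes before the split, which can make anaphase appear earlier than it is. Why this happens is unresolved, but you can check the order cell by cell in your own footage.

For a fair comparison, swap Cdc14-GFP for Rec8-GFP in all three strains. Take anaphase as the first frame where most Rec8 begins to disappear sharply and stays down, using one criterion checked against poleward movement in every genotype. A pericentromeric pool will remain.

Then measure two stages, from kinetochore reclustering to splitting and from splitting to Rec8 loss, and show them alongside the total. Both deletions shorten the second stage, but mad2Δ also prolongs the first. Anything found only in mad2Δ should not be credited to checkpoint loss.

If you only need checkpoint removal, your existing mad3Δ comparison will do, though that mutant has its own defect in chromosome association with the spindle.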